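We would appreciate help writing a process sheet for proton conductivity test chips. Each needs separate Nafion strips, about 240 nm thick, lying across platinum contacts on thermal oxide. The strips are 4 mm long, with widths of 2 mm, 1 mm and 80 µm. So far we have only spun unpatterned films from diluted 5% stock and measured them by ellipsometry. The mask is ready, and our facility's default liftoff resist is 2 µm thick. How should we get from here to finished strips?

The most important entry on your sheet is a resist thickness of 15–20 µm. Deep wells help the Nafion in each strip become isolated as its solvent leaves.

The default resist seems adequate only when compared with the dried polymer. Divide 240 nm by the solids volume fraction, about 0.003 after dilution, and you get an equivalent liquid depth of 80 µm. The likely consequence is that low walls stay buried until the coating can no longer flow apart. Removing the resist could then rip the strips along with the surrounding film.

Run this sequence on a coupon carrying all three widths.

1. Coat, expose and develop a thick resist such as AZ 4620, and verify that the openings are 15–20 µm deep.
2. Add five parts isopropanol to one part 5% stock. This roughly 0.83% mixture has been usable on thick resist despite the alcohol.
3. Apply it and spin for 3–10 seconds at 750–1000 rpm.
4. Promote bonding with 20 minutes in a 120 °C convection oven. The film should fall around 60–420 nm.
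5. Confirm that the resist dissolves after this bake, and record a solvent, soak time and level of agitation that leave the strips attached.
6. Count lost or connected strips, and scan across each width for thickness and rims. Do not calculate conductivity from your blanket ellipsometry value, because wells may retain extra dispersion.
7. Tune dilution or spin speed towards 240 nm. Where film spans the walls, cut the amount deposited before lowering the resist.

Give the 80 µm strips particular attention, as they are only four or five times wider than the resist is tall. The process is backed by one laboratory's working devices at millimetre sizes and larger, with no published comparison of resist heights. Your coupon must show whether the narrow strips are usable.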